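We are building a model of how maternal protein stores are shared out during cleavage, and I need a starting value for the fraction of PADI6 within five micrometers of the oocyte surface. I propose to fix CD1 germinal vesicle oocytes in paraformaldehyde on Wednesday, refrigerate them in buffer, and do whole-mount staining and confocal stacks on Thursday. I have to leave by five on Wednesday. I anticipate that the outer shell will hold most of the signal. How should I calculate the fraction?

Get the primary antibody step done on Wednesday, straight after fixation, and take your break after it. For PADI6 in these oocytes, a night in cold buffer before the primary creates a false cortical ring, while the same night after the primary preserves the pattern. Leaving the cells in antibody overnight also gives the ring. Either mistake would inflate your shell fraction and every prediction built on it.

Start fixing by one o'clock. Use 4% paraformaldehyde for 30 minutes, wash, and transfer to 0.5% Triton X-100 for 30 minutes. Pass the cells through three five-minute washes of PBS with 1% BSA and 0.5% normal goat serum. Incubate in primary for one hour at room temperature, wash, and leave in buffer at 4 °C. On Thursday, apply secondary for an hour at room temperature, wash, and mount. Test that pause separately before extending it to embryos or MATER.

Since labs report differing results, build in a check. Have a colleague finish some of Wednesday's batch that day, hold some unstained for a one-hour primary on Thursday, and leave some in primary all night. Acquire all stacks at the same settings. Rings in only the last two groups confirm that you need prompt staining, and an absence of rings frees you to use either schedule. Should promptly stained cells show a ring, examine paraffin sections or cryosections before modeling it. They expose the interior, though their processing differs too much to supply a substitute number.

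For the calculation, subtract background, correct for signal loss with depth, and divide the summed intensity in the shell by that in the whole cytoplasm. As a reference, a uniformly filled sphere of radius R micrometers gives 1 − ((R − 5)/R)³, or about a third when R is 40. Give the model the fraction from oocytes that received their one-hour primary on Wednesday.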